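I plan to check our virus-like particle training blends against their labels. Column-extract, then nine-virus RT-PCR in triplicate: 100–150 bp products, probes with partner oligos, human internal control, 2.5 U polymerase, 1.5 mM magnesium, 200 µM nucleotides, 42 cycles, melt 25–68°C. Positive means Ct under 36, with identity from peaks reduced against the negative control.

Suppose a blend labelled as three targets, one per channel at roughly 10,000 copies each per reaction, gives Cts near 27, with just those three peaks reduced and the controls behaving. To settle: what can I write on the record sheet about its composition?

All three channels cross threshold about nine cycles inside the cutoff, at a Ct that is reasonable for 10,000 copies. The reduced peaks identify the three labelled targets, and the controls support a valid run.

Could the targets have competed for polymerase and nucleotides enough to hide something? That happens mainly when one template greatly outnumbers another and drives the reaction to plateau before the scarce one has built up. Here the inputs are similar, so they reach threshold together while reagents are still plentiful. As a rough estimate, four products including the internal control, each 125 bp and reaching 200 nM, would use 200 µM of the 800 µM total nucleotides. All three expected targets did appear, and an unlabelled panel target at a comparable level would have amplified alongside them and reduced its own peak. Competition therefore does not alter this label check.

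The entry should name the three targets, give their triplicate Cts and melt peak temperatures, and read:

"Composition matches label. All three labelled targets detected, with Cts near 27 and identities confirmed by melt peak reduction. The other six panel targets were not detected. Controls valid."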